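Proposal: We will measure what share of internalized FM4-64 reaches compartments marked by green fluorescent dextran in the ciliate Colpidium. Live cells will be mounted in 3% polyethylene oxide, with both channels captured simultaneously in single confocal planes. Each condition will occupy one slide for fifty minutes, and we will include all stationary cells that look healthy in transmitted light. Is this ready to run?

Review: Vesicles moving between exposures would be the usual objection, but simultaneous capture disposes of that. My concern is that the specimens stay alive throughout a lengthy treatment imposed for the instrument's convenience. Cells sense such treatments, and can alter the very property being measured. For example, detaching cultured human cells with trypsin to read a sensor for the signalling protein TC10 takes it from almost fully active to baseline.

Your equivalent step is immobilization. In the related Tetrahymena, mounted cells can form apparent multivesicular phagosomes, perhaps as a stress response, and these take up FM4-64. Their frequency climbs with time under the coverslip, most of all in polyethylene oxide. If Colpidium does likewise, bodies without dextran would depress your score and suggest poor delivery, while bodies containing it could inflate the score.

That is only a suspicion for your species, so please add a pilot. Watch one slide for the full fifty minutes, looking for phagosome-sized, dye-positive bodies with smaller vesicles inside, as distinct from ordinary food vacuoles. Compare newly mounted and older cells at equal times after labeling. If the bodies accumulate, set a slide lifetime and an exclusion rule in advance. Inspect each cell's full depth in the FM4-64 channel with green hidden, accept only those with few or no such bodies, and log the rejections.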